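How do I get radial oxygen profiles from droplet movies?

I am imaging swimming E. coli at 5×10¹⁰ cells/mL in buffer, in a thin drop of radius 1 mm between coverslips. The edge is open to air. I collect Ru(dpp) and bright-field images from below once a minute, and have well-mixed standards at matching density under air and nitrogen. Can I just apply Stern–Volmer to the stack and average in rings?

Only do that where the cells are still swimming. At your density, oxygen penetrates roughly 400 µm, so expect an anoxic centre. Bacteria there lose motility and drop onto the bottom glass, where they screen the dye from your objective. Stern–Volmer then gives you a false central oxygen peak. Matching the density will not reliably help, because suspended cells do not reproduce a settled layer.

Use bright field to draw the boundary of the dense core, and zoom in to verify that the cells inside are not swimming. Do this for every frame, as cores can form in minutes and sometimes disappear over about an hour. Shade that area on your plots as "anoxic (inferred)".

Outside it, subtract background, average by distance from the edge, and divide by your air standard to get F. Then c/c_sat = (F₀/F − 1)/(F₀ − 1), where F₀ is your nitrogen-to-air intensity ratio. An intermediate standard will test linearity.

Treat the crowded edge band cautiously, and do not force it to 100%. A sound profile declines to about zero as it meets the core.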